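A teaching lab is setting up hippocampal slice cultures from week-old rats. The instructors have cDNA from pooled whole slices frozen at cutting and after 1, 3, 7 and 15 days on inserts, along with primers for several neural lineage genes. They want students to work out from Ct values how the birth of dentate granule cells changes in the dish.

Measure DCX, add Hes5, and do not rely on NeuroD1. The reason follows from what a lysate contains.

For any transcript, total copies equal the sum, over cell types, of cell number times copies per cell. Write this as T = N + B, where N comes from newly differentiating cells and B from all others. T follows N only if B stays small or falls too. Stage specificity in the animal guarantees neither in culture.

In mouse slices, granule cell production drops about 90% within a week, yet total NeuroD1 can hold steady for two weeks. Maturing cells might keep expressing it, enlarging B, although that is untested. DCX and Hes5 do decline in untreated slices.

Each PCR cycle ideally doubles the product, so T is proportional to 2^−Ct. Dividing by a reference gene gives 2^−ΔCt, where ΔCt = target Ct − reference Ct. Dividing again by freshly cut tissue gives:

Percentage of baseline = 100 × 2^−(ΔCt − mean day 0 ΔCt).

Expect roughly half by day 3 and 20–30% later, which understates the neuronal loss. These expectations rest on limited mouse evidence, so check them against BrdU/Prox1 counts in sister rat slices.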